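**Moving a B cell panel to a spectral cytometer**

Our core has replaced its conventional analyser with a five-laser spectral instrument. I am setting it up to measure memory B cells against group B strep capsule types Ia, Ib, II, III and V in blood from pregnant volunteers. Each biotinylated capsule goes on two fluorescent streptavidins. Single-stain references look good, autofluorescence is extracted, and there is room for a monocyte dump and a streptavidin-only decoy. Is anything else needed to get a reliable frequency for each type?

**Best answer**

Yes, you need an anti-Siglec-9 incubation ahead of the probes. Unmixing tells you which dyes are on a cell, but it cannot tell you which receptor holds them. The terminal α2,3 sialic acid on these capsules appears to engage Siglecs on a subset of B cells. That subset is negative for monocyte markers, ignores the decoy and binds both versions of a probe, so it inflates your frequencies on any instrument.

For the reagents, n dyes provide n(n−1)/2 pairs. Use four dyes, allot five pairs to your types and keep the sixth vacant. In a separate tube for each dye and capsule, add streptavidin in portions to a final 4:1 molar ratio of polysaccharide to streptavidin. Quench with 28 µM biotin and clear for five minutes at 2,500 × g.

Keep the staining on ice throughout:

1. Give cells 20 minutes in PBS with Fc block and viability dye, then wash with PBS/0.5% BSA/2 mM EDTA.
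2. Apply the surface panel for 20 minutes and wash.
3. Pre-block with 10 µg/mL unlabelled anti-Siglec-9, such as MAB1139. No timing has been established, but 15–20 minutes with no wash is sensible.
4. Keep one aliquot free of probes. Give the others roughly 2.5 µg/mL multimers, adjusted by titration, for 30 minutes, then wash.

In analysis, assign a cell to a type only when exactly that type's two dyes are present. List multi-type binders on their own line. Gating them away without blocking could discard specific cells that also bind through Siglecs. The vacant pair gives your detection limit, which can approach one in 100,000 B cells.

Support for the block is thin and there is no standard correction factor, so compare blocked and unblocked halves of a sample. Only multi-type binding should shrink. Finally, verify probe identity on antiserum-coated beads, and compete with matched and mismatched plain capsule at 100 µg/mL for 30 minutes.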